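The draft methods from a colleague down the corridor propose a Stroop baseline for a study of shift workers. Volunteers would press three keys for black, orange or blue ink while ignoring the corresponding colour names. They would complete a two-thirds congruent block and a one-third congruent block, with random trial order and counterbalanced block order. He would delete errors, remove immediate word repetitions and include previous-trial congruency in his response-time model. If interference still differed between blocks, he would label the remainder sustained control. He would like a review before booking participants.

Add a predictor for whether each word required the same key the last time it appeared, no matter how many trials have intervened. In first blocks of this three-colour keypress task, that adjustment abolishes the block difference in interference. Previous-trial congruency accounts for only around half, and handling immediate repetitions also leaves some behind. Outcomes are mixed across laboratories, so he should verify this with his volunteers.

The trouble is that same-key trials are fast and unequally spread. In the mostly congruent block, their rate is 50 percentage points higher on congruent than on incongruent trials. In the other block there is no gap. His remainder could consist entirely of that advantage.

I recommend these revisions.

1. Build the predictor within each volunteer and block before deleting anything. Use +0.5 for the same required key and −0.5 otherwise, and record the distance back.
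2. Exclude words appearing for the first time. Also exclude a trial if it, its predecessor or the word's last appearance drew an error. Keep immediate repetitions.
3. Examine block order. If it changes the effect, analysing only first blocks is workable, though he should budget for losing half the data.
4. Run the multilevel `congruency * block_type` model with and without the predictor on one fixed set of trials.
5. Include response repetition from the preceding trial, and estimate the predictor separately for distances of one, two, and three or more. A pooled value could be exaggerated by immediate repeats.

A precisely estimated interaction near zero means recent word history suffices. A largely unchanged one should be kept at its unadjusted value, with both fits shown. A partial remainder should be reported and followed up with separate words whose congruency proportions are equal across blocks, to distinguish control from learned associations.

He might ask, "Do we know why the last appearance makes people faster?"

The cause is unsettled. The word may call up its latest response, or a repeated word-colour pair may simply be easier to process. The adjustment applies either way, so he should make it and report the result without naming a mechanism.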